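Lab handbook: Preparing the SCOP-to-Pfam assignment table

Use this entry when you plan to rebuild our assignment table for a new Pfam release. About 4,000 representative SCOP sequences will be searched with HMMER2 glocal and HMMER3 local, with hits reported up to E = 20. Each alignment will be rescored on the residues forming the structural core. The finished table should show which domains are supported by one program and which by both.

Give each program its own core E-value cutoff. After rescoring, wrong hits look more significant from HMMER3, which needs a cutoff about 100 to 1,000 times stricter to pass the same fraction. A common cutoff of 0.1 admits many errors and makes "supported" mean different things for the two programs.

1. Write down the error target. It can be a fraction of reported wrong hits passing or a count per query. The choice matters because HMMER2 reports about three times as many wrong hits, so equal fractions leave unequal counts.

2. Select 400 sequences of known superfamily. Their labels let you tell right hits from wrong ones.

3. Run both searches and the rescoring with the settings for the full build. The fractions you measure depend on which hits get reported.

4. Map each superfamily to all its domain models, and label hits to other models wrong. An incomplete map makes correct hits look like errors.

5. Examine the most significant wrong hits, and relabel any that are really related. This keeps you from tightening a cutoff against true homologs.

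6. Scan a range of cutoffs for each program. You can start near 3.5e-4 for HMMER2 and 1e-6 for HMMER3, because each passes about a tenth of that program's wrong hits at our reporting limit.

7. At every cutoff, log the fraction of wrong hits passing, the wrong hits per query and the right hits lost. Together these show what extra stringency gains and costs.

8. Choose each program's most permissive cutoff that meets the target, since going further can discard right hits needlessly. Apply the two cutoffs to their respective full outputs, and enter the surviving hits in the table.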